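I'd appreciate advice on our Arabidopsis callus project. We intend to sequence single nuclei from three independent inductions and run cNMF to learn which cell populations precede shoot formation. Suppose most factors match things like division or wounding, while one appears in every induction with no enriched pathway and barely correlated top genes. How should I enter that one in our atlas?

Keep it, unnamed, while you test it. In ARID1A-depleted pancreatic cancer cells, factors like this carry real biology without marking a shared state, so both deleting them and naming a population go wrong. In callus, treat that as an untested possibility.

Scale usages to sum to one per nucleus. For each factor, select the top 20 genes and the top 5% of nuclei with positive usage. Draw up to 100 of those nuclei 200 times, recording median nucleus-nucleus and gene-gene Pearson correlations.

The comparison that matters most is with shuffled data. Permute 1,500 variable genes plus this factor's top 50, each independently across nuclei, and refit the same number of factors. Do this 30 times, score identically, and compute a two-sided, +1-corrected empirical P value for similarity.

A factor of this kind should have top nuclei less alike than the null's. Whether technical factors do too is unsettled, so analyze each induction separately, matching factors by behavior as well as genes. Enter yours under its number now, and add "recurrent nonrandom variation" once that result repeats across inductions.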